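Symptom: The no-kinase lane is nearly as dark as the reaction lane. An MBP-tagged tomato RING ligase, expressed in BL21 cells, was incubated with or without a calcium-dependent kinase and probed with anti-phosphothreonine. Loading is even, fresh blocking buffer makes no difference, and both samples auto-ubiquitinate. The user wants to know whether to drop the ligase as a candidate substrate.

Bacterial kinases can apparently phosphorylate a recombinant protein, filling its sites and even activating it, so omitting your kinase does not guarantee a blank. Evidence for this is limited, so test your batch before dropping the candidate. Titrate lambda phosphatase until the signal stops falling, repurify, and incubate a portion with kinase and ATP. Compare untreated, mock-treated, stripped and rephosphorylated ligase for phospho-signal per MBP signal and for activity. Loss and recovery of both suggest an activating kinase. If the band resists phosphatase, suspect nonspecific antibody binding or inaccessible sites.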